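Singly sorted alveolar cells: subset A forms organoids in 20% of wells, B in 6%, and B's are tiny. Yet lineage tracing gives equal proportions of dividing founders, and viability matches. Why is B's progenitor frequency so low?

B's progenitor frequency may not be low at all. Your 6% measures how often a cell grows into something big enough to score. With equal proportions of dividing founders and tiny organoids, my best bet is that B starts as often as A but makes smaller clones that miss your cutoff.

The quickest check is to rescore existing wells for any cluster of two or more cells, ideally with a nuclear stain. Division alone doesn't prove progenitor activity, so also dissociate each live, unstained well separately, including apparently empty ones, and replate with feeders in conditions that support both subsets. Frequency is the fraction of wells yielding colonies. Check that it holds when you require several, since one could come from an undivided founder.

If the gap closes, the difference is in expansion. As for why B's clones are small:

1. B may divide more slowly. Confirm single cells on day 1, image the same wells every two or three days, and extend the culture by one to two weeks. Slow clones will keep growing and narrow the gap.

2. B may lack niche support, especially if your tracing was in vivo. Try lung fibroblast co-culture, or titrate CHIR99021 around 3 µM and FGF7 around 10–50 ng/mL, treating A identically. Selective rescue of B points to the culture conditions.

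3. B may stop after a few divisions or differentiate towards AT1 cells. Look for stalled clones with little EdU uptake, stain for SFTPC, KRT8 and AGER, and replate equal cell numbers to test self-renewal.

Compare clone sizes in your tracing too, since small B clones there would suggest a real biological limit. Report the fraction dividing, clone size, visible organoid formation, replating frequency and colonies per clone separately.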